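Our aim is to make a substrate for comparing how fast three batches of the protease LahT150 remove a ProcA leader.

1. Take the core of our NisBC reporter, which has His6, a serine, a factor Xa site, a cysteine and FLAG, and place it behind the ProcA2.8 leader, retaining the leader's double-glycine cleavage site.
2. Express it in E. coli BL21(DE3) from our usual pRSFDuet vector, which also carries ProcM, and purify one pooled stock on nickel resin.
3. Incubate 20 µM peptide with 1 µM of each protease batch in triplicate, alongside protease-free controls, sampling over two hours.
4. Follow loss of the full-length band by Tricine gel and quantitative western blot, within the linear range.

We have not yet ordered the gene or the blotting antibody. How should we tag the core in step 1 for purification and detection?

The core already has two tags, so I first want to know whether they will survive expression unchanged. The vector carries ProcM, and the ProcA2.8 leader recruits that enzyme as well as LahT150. His6 and FLAG contain no serine, threonine or cysteine, so the tags themselves should come through intact. The serine and cysteine between them may or may not be joined, since a core that suits NisBC need not suit ProcM.

That uncertainty would be serious if the experiment depended on making a ring, and I would then have to ask whether ProcM tolerates these tags. Here, though, the signal is the disappearance of full-length precursor as its leader is cut off. LahT150 cleaves at the retained double glycine and accepts unmodified peptides, and no step uses factor Xa. Because every reaction draws on one pooled stock, any effect of the core on cleavage rate is shared by all three batches.

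The released core will still carry both tags, but it is far smaller than the precursor and will not be confused with it on a Tricine gel. I would keep the existing design, purify through His6 on nickel, and order an anti-FLAG antibody such as M2 for the blot.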